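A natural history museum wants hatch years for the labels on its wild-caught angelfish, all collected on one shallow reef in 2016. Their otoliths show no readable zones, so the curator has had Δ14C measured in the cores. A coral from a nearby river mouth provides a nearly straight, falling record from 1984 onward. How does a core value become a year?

A core records local carbon at formation time t, so C = a − bt, where b is the annual decline. The coral, however tightly it fits, follows C = a + d − bT, with its own offset d. Equating them gives T = t + d/b, so the age error is −d/b.

Even beside rivers, d can be positive. If d = 5‰ and b = 2.3‰ yearly, fish appear about two years too young.

Therefore measure d. Assay edges of regional adult otoliths with known capture dates, date each to its formation midpoint, and subtract their values from the coral's for those dates.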